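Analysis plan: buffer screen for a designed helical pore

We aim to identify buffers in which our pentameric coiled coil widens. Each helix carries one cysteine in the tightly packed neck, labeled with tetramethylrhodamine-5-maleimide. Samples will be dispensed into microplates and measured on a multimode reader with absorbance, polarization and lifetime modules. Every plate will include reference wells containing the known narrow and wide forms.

Widening will be scored from anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH), using parallel (IVV) and perpendicular (IVH) intensities and the reader's calibrated G factor. Separation weakens energy transfer between identical dyes, raising r. A hit must show this rise at 0.5 dye per helix, with steady anisotropy at 0.05 and matching lifetimes throughout.

The stacked-dimer signal, A520/A554, will serve only as a state marker. Short-tethered dyes need room to align, so a loosened neck may stack more despite being wider. Because evidence for this reversal is limited, the reference wells will establish its direction.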